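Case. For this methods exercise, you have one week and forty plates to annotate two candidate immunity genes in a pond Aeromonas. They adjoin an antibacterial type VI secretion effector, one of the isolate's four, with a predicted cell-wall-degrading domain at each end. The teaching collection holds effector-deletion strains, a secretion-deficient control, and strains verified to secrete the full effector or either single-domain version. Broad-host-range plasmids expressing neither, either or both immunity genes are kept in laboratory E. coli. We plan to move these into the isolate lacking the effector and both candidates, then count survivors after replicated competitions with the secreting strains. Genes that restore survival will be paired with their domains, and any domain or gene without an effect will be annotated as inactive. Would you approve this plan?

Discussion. The three other effectors could mask rescue, but the prey retains their immunity genes, so they should be harmless. Counterattack should be equally harmless to related attackers retaining those genes. Failed export of a single-domain version is excluded by the verified secretion.

The plasmids must first reach the prey, however. The usual route is mating with E. coli on agar, which is also a contact-killing assay. The recipient probably still fires three effectors against which the donor has no immunity. Only a few transconjugants are needed, so mating might work, but donor killing could consume much of the week. Purified DNA avoids that encounter, although wild isolates vary in how well they take it up.

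The prey is also more than an empty host. It has the producer's own wall, and wall modifications or repair could protect it without either candidate. An active domain might then kill nothing, leaving its immunity gene nothing to rescue, and both would be wrongly called inactive. Verified secretion does not exclude this. The E. coli carriers offer a different wall, but the other effectors would probably kill them regardless, and the secreting strains are not stated to lack those effectors.

Approval should therefore depend on a revised plan. The plasmids should be purified and electroporated into the deletion strain at the outset. Competitions can then cross the four plasmid states with the full, two single-domain and secretion-deficient attackers. Triplicates give forty-eight mixtures, which fit the allowance as separated spots on about six plates, with spotted dilutions on twenty-four and ten left for strain preparation.

Rescue should be scored only where an attacker measurably kills empty-vector prey relative to the secretion-deficient control. Pairings obtained that way would be convincing. Donor killing and intrinsic resistance are both risks rather than established facts, but it is certain that survival alone cannot prove inactivity. A domain that fails to kill, and any gene left without a partner, should be annotated as unresolved in this host.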